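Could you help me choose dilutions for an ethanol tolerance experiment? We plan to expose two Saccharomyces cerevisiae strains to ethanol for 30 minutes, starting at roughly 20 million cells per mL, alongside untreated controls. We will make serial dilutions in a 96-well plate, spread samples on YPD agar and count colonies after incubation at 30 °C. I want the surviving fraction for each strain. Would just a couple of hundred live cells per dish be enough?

Yes, that is a good number to aim for. Seeding yeast thinly causes trouble when you grow it in unshaken liquid wells and compare optical density curves. In YPD, those wells develop scattered microcolonies and the replicates disagree, which is why such assays start at an OD600 near 0.01 in 200 µL. Your measurement is a colony count on agar, and the 96-well plate only holds the dilutions briefly. Separate colonies are exactly what you need, and a lawn would be uncountable.

Use the ordinary viable count.

1. Grow at least three independent cultures of each strain to the same growth phase, and split each into treated and untreated portions at equal cell density.
2. When the exposure ends, mix each sample and immediately transfer 20 µL into 180 µL of sterile diluent.
3. Continue in tenfold steps to 1 in 100,000, mixing thoroughly and changing tips each time.
4. Resuspend the dilutions and spread 100 µL per dish. For the controls, the 1 in 10,000 dilution should give about 200 colonies, and you should plate its neighbors too. For treated samples, include the less dilute steps, since survival may be low.
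5. Incubate at 30 °C for two to three days, giving small colonies from stressed cells longer if needed.
6. Count dishes bearing about 30 to 300 colonies. Multiply the count by the dilution factor and divide by 0.1 mL to get colony-forming units per mL.
7. Divide each treated value by its matched control to obtain the surviving fraction.

Counting statistics apply here in the usual way, so 200 colonies carry a sampling error of about 7%. Judge the strain difference against the variation among your independent cultures, and go ahead with your target of a couple of hundred colonies per dish.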